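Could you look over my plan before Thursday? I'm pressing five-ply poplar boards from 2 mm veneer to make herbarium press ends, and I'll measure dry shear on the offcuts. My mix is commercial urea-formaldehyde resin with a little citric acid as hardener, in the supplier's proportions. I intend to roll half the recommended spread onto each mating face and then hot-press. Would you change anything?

Go ahead and roll both faces. Leaving one face bare matters when citric acid is the entire binder and the wood's own polymers must form the joint, because pairing coated faces can then cause delamination. Your joint is formed by urea-formaldehyde resin, and the acid is there to help it cure, so normal gluing practice applies.

Weigh the spread so that the two halves add up to the specified amount per glue line. Assemble within the stated working time, follow the supplier's pressing schedule, and test your offcuts as planned.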